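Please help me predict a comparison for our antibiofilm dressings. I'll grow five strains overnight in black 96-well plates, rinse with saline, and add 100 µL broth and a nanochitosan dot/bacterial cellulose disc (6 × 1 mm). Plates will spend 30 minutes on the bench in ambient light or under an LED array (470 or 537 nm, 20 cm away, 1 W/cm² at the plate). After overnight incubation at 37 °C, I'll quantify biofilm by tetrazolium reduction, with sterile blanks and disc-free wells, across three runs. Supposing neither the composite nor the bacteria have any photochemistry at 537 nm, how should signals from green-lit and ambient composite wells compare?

If this experiment wrongly showed green-light activity, the likeliest cause would be heat. Your 1 W/cm² is about ten times full sunlight, and black plastic absorbs nearly all of it. A 0.32 cm² well receives roughly 580 J in 30 minutes, whereas warming 100 µL from 22 to 60 °C takes about 16 J. The plastic, bench and evaporation take up much of the energy, but neighbouring wells heat together, so temperatures above 50 to 60 °C and substantial drying are likely. The 20 cm gap doesn't help, because the irradiance is specified at the plate.

Sterile blanks and ambient disc-free wells would look normal. Disc-free wells would reveal the damage only if illuminated, and normalising within each plate could hide it. Overnight regrowth could erase mild injury, but probably not this much heating.

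I therefore expect green-lit composite wells to give lower tetrazolium signals than ambient ones, possibly near blank, even without photochemistry. First measure temperature and volume loss in illuminated dummy wells containing discs. Then reduce the irradiance or cool the plate, and include illuminated disc-free wells and temperature-matched dark composite wells. The same applies at 470 nm.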